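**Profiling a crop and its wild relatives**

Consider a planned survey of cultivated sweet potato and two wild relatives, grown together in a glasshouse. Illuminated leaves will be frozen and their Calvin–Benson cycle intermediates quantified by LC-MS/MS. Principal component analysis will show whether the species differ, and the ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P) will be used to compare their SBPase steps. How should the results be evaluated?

The two aims need different levels of evidence. In cassava and maize leaves, a large part of the SBP signal can fail to label in ¹³CO₂ even as neighbouring intermediates label heavily. An accurately calibrated total then overstates the photosynthetic pool. The cause has not been identified, and Arabidopsis and tobacco appear unaffected. For sweet potato and its relatives, treat this as a possibility to test.

1. Perform the principal component analysis with SBP, then without it. A separation seen both times can be trusted to be independent of SBP. This nearly free check may settle the first aim, but it cannot settle the SBPase question.

2. For that question, label about three leaves of each species at the light and temperature used for growth. Pass humidified 79% N₂, 21% O₂ and 420 ppm CO₂ through the chamber for 1 minute, then replace the CO₂ with ¹³CO₂. Take samples at 30 and 60 minutes by freeze-clamping without shading.

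3. Measure SBP, S7P and ribulose 1,5-bisphosphate isotopologues alongside unlabelled controls. If none labels well, confirm that gas reaches the leaves and that they are photosynthesising, and try again.

4. If only SBP keeps a large unlabelled fraction, drop it or estimate the active share. Take each compound's fully unlabelled fraction at the plateau, m₀, and calculate f ≈ 1 − m₀. Then calculate (SBP × f_SBP)/(S7P × f_S7P). This provisional correction supposes complete turnover of one pool and no labelling of the rest. Each species needs its own values, since the fraction may vary with species and analytical method.

Report the separations that survive both analyses. Keep the ordinary ratio for species whose SBP labels like its neighbours, and for the others omit it or show the estimate beside it. Until labelling has been done, describe the SBPase comparison as unvalidated.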